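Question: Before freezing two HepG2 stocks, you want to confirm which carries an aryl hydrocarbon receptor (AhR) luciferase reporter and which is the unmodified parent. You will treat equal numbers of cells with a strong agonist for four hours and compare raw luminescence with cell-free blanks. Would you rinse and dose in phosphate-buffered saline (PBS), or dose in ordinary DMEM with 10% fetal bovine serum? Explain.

Model answer: One option adds a stimulus to a mixture that can already provide it, which ordinarily makes the addition seem less effective. Light-protected DMEM can raise an AhR reporter 200–300-fold above PBS, and bovine serum reduces this unpredictably. Short agonist comparisons therefore use PBS or pure adult human serum, and their rankings depend on the fluid.

However, this misleads only when the signal must be credited to the added compound. Here we are asking which cells possess luciferase. The parent cannot make it however strongly its receptor is activated, while the reporter stock gives light whether the agonist or the medium is responsible.

Dose in the ordinary medium, which saves a rinse and keeps cells attached. Lyse at four hours, add substrate, and identify the stock reading well above blank as the reporter.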